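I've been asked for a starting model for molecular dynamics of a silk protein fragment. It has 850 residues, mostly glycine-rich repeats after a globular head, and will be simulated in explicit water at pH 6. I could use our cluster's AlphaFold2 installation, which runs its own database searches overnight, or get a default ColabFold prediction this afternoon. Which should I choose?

These routes share a predictor but collect its evidence differently. A region that the collection step overlooks can come out shapeless merely because little was supplied about it.

ColabFold's MMseqs2 can leave repeats like mine almost unaligned, probably by suppressing biased matches. I could then spend weeks simulating a coil that came from the search.

I'll take the cluster route, since the standard installation searches with Jackhmmer, which can find hundreds of times more sequences for such repeats. That rests on one protein, so I'll compare per-residue depth with ColabFold's alignment before trusting either. I'll keep the repeats unmasked, merge hits from UniRef90, small BFD and MGnify, and predict five models. If depth rises and a fold recurs across independent runs, I'll simulate it as a candidate, without relying on its atomic details.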